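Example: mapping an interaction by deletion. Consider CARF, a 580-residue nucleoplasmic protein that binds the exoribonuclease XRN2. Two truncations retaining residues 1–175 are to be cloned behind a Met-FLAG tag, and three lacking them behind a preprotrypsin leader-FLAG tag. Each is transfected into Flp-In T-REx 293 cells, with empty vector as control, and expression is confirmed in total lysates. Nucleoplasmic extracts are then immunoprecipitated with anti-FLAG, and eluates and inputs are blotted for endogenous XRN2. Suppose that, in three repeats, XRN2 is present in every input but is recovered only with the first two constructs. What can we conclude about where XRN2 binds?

Let's draw where each construct goes as it is translated. The two Met-FLAG fragments are made on free ribosomes and can enter the nucleus, where XRN2 lives. The other three begin with the preprotrypsin leader, which is a secretory signal peptide. It directs the nascent chain into the endoplasmic reticulum, where the leader is cleaved and the FLAG-tagged fragment is either retained or secreted. Even a nuclear localisation signal won't help, because the import machinery is on the other side of a membrane.

So we have changed two things together: every construct lacking residues 1–175 has also been sent away from XRN2. Could enough reach it anyway? Some might escape translocation or leak out during fractionation, but this is an efficient leader, and we should expect most of the protein to be discarded with the medium and membranes. We would probably get these three negatives even if every fragment had an intact binding site.

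Our controls don't rescue the comparison. Total lysate includes the ER, so expression there says nothing about bait in the nucleoplasm. XRN2 in the inputs shows only that the prey was available, and repeating the experiment repeats the targeting problem.

We can conclude that the two fragments containing residues 1–175 are each sufficient to associate with XRN2, directly or through a partner. We cannot conclude that those residues are required, or that the rest of CARF doesn't bind. To find out, we should reclone the three negatives behind Met-FLAG, adding the same nuclear localisation signal across the series if needed, and blot for FLAG in the nucleoplasmic inputs and eluates. If those fragments are then nuclear and recovered in comparable amounts but still bring down no XRN2, we can assign the requirement to residues 1–175.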